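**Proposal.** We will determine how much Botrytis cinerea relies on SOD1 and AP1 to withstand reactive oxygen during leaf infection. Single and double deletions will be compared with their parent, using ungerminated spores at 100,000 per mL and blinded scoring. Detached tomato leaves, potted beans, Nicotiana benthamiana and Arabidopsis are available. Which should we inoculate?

**Review.** You are measuring protective capacity, and the test material sets the demand on it. Missing capacity goes unnoticed when demand is low. Cells short of one export protein, for instance, ship light cargo loads almost normally but falter with heavy ones, probably because their backup is overwhelmed.

Here the host supplies the load, and an undemanding one would make useful genes look expendable. Detached tomato can largely conceal these defects, for reasons still unproven. Even AP1 loss reduces virulence on attached bean and N. benthamiana.

Inoculate all four hosts together in three runs, keeping the last three attached, and test the strain × host interaction. Then check whether Arabidopsis with impaired activation of RBOHD, its burst enzyme, rescues the mutants proportionally more than the parent.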